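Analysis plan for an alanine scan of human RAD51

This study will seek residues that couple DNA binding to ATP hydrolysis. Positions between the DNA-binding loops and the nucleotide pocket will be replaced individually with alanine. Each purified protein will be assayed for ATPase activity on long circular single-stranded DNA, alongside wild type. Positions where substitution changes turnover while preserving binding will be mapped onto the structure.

All primary comparisons will use 3 nucleotides per protomer, with RAD51 at 2 μM and DNA at 6 μM nucleotides. Initial rates from an ATP series will be fitted to the Michaelis–Menten equation, and turnover will be expressed relative to wild type.

A uniform DNA excess would risk leaving relevant residues off the map. At this protein concentration in 1 mM magnesium, it reduces the wild-type rate, and a deficit of close to twofold is known to become almost invisible in one variant at least.

Slow mutants and wild type will also be examined at 0, 1.5, 3, 6 and 30 nucleotides per protomer, using 1 mM ATP and minimal, equalized DNA storage buffer. A shared peak, with no recovery to the wild-type maximum at higher DNA, will count against weak binding as the cause of slowness. Peak position has not been validated as a binding test, so every candidate will undergo a gel shift.

A residue will enter the map only if turnover changes at the primary ratio and complexes form at protein concentrations comparable to wild type.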